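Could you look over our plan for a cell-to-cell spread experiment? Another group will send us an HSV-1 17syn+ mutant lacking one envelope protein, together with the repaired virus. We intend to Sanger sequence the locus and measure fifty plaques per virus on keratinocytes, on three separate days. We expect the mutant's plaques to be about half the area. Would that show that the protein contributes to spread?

It would show that the stocks spread differently. A donated pair can have the right alleles yet differ by about a dozen protein-altering mutations elsewhere. Your Sanger reads would miss those, and any effects would recur on all three days. Here is what I would do.

1. Keep passage to a minimum, and sequence the whole genomes of the stocks that will go on the keratinocytes.
2. Align both to one reference and confirm the deletion's boundaries. List unshared substitutions, indels, large deletions and foreign sequence, noting unresolved repeats.
3. Record each variant's coding effect and its frequency, which is supporting reads divided by total reads at the site. Intermediate values suggest a mixed stock.
4. Accept the pair as matched if it shares essentially all near-fixed variants outside the edit.

A mismatch would weaken your interpretation without refuting it. You could then test whether independent, sequenced mutants make small plaques while several viruses with the locus intact do not.

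Measure the plaques as planned, but claim a role for the protein only once the genomes match or independent mutants agree.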